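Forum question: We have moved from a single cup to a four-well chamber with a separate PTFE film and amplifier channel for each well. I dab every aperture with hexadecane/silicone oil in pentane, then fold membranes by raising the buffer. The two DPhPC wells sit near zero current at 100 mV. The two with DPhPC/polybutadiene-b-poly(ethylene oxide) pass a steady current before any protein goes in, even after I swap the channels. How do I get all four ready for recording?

Most people would refold the membranes, but that leaves the same oil around each aperture. Your blend is reported to leak when silicone oil is present, although pure DPhPC seals with or without it. Clean the wells, fit silicone-free films, and pretreat all four with 4% v/v hexadecane in pentane, allowing two minutes to dry. Before adding protein, calculate G = [I(V) − I(0)]/V and aim below 0.1 nS. The evidence is qualitative and covers one short copolymer, so confirm it in your chamber by trying both compositions with both oils, several membranes each.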